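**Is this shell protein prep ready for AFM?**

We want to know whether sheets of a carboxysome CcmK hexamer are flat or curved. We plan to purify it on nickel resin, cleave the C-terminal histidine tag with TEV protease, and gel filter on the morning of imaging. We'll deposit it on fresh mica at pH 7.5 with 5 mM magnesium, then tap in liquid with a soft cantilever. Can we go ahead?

**Best answer**

Most people would ask about storage aggregates posing as domes, but your same-day gel filtration should deal with those.

I'm more concerned that you are measuring the shape of something pliable while sticking it directly to something rigid. When the joints in an assembly are weak, attraction across its whole underside can pull it into the shape of its support.

Your joints are the contacts between hexamers, and your support is atomically flat. Untagged protein may not assemble on negatively charged mica at all, and getting it down with magnesium and extra protein can give flat sheets, probably because close adhesion suppresses bending. You could end up calling a protein flat when it is quite able to curve.

So skip the cleavage. The cationic tag and its linker, TEV site included, appear to act as a flexible tether that leaves the sheet room to bend. Use MES or phosphate at pH 6.5 without divalent cations. The mild acidity helps charge the histidines, and carboxysome proteins seem to need phosphates or sulfonates to form extended curved mosaics.

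Deposit 50–100 ng and rescan for up to an hour, aiming for islands with bare mica between them. If nothing binds, drop to pH 6.0 or add a little protein before considering magnesium. Some proteins stay flat even when tethered, so decide from cross-sections through individual tagged patches, looking for rims raised by roughly a nanometre.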